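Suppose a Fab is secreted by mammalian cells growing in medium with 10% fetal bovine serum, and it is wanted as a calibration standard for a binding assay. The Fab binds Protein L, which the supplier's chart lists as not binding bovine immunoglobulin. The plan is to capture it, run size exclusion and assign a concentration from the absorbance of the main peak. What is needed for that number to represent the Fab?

Start from the signal. Absorbance at 280 nm sums all the proteins in a fraction, and size exclusion places proteins of similar size in the same fraction. A single peak can therefore hold anything of about the right size that survives capture.

Next, consider what survives. With one tandem scFv from bovine plasma, Protein L yields bovine IgG, albumin–product complexes and kappa light chain despite the chart, and a kappa species follows the monomer through sizing.

Removing the IgG calls for a resin that holds it and ignores the product. Protein G does this for that Fc-free scFv, so the flow-through is kept. However, the carryover isn't established for a Fab in serum-supplemented medium, and some Fabs bind Protein G themselves.

A test follows from this. Neutralize the Protein L eluate, exchange it into phosphate-buffered saline at pH 7.2 and pass a small portion over Protein G. Measure bovine IgG and Fab before and after, matched for dilution. If IgG falls and the Fab comes through, treat the whole batch this way before sizing.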